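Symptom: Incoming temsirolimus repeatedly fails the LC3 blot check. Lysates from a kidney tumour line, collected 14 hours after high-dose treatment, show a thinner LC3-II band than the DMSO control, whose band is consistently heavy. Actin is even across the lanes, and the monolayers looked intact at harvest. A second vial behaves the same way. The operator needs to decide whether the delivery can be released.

Most people first raise the dose or change the antibody, hoping to obtain an increase. Neither addresses the likely cause. A heavy control band may signal high basal flux, and a working inhibitor can then deplete LC3-II by accelerating its lysosomal disposal.

Remedy:

1. Test a known good batch under identical conditions to learn the expected direction. Depletion has limited documentation, and other doses or earlier harvests may give a rise.
2. Set limits using its ratios to DMSO from at least three independent runs. There is no standard size of drop.
3. Repeat DMSO and both batches with and without 40 µM chloroquine, watching for cell death.
4. Measure LC3-II/actin, phospho-S6/total S6, and the percentage of cells above 20 puncta among at least 200 fixed in methanol.

Where the good batch depletes LC3, release the delivery if both LC3 readouts drop within limits, chloroquine stops the drop, and S6 phosphorylation disappears in chloroquine-free lanes. Quarantine and retest if LC3 holds steady or climbs. A failed reference, or no build-up with chloroquine alone, voids the run.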